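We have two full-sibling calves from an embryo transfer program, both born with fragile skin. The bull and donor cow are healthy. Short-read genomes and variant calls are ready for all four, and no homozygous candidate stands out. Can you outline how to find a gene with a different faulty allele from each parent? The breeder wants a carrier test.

A quick search requiring a call in each parent could report nothing simply because one carrier was miscalled as reference. Start with the calves, listing every gene where they share two or more rare heterozygous coding or splice-region variants. Then use the bull and cow to phase and rank those pairs. Keep variants called in neither adult, and examine both adults' alignments there, especially beside repeats. Reads resembling the calves' support inheritance, while sparse coverage leaves the question open. Confirm both alleles in all four animals by Sanger sequencing before designing your test.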